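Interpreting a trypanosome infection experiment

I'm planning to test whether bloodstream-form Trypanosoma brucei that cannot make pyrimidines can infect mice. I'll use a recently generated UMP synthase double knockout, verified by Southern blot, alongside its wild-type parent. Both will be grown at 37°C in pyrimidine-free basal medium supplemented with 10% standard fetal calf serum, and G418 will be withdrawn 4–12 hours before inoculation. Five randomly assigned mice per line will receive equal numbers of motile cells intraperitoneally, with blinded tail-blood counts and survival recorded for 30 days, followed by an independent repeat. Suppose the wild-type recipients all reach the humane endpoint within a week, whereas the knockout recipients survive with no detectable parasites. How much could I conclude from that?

Your comparison depends on the knockout cells being healthy when they go in, so I would first consider whether the medium starves them. The basal medium lacks pyrimidines, but standard, undialysed serum supplies salvageable ones. Dialysed serum would be much more worrying. The usual pyrimidine in HMI-9 is thymidine, which cannot supply UMP, so omitting it takes little away from this mutant.

The serum supply could still be modest, and motility alone doesn't prove that cells can divide. However, very few viable cells of a virulent line can establish infection. With doubling times of roughly six to eight hours, even losing 99% of a typical inoculum would delay parasitaemia by only about two days. Thirty days without parasites would require nearly complete loss of viability, which is unlikely in a culture that is still multiplying. Your routine growth counts, with harvest in log phase, will cover this. Residual G418 is also an unconvincing explanation, since the cells are resistant and have been taken off it.

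The more relevant limit is that a transfected clone can acquire an unrelated defect. The Southern blot confirms the deletion but cannot exclude that, and repeating the experiment with the same clone won't either. Complete loss of infectivity in a clone that grows well is more probably due to the deletion, but restoring UMP synthase and recovering infectivity would settle the attribution.

You could conclude that this knockout is severely attenuated and fails to establish detectable infection at that dose and route, most likely because salvage in the mouse cannot replace de novo pyrimidine synthesis. I would go ahead and include an add-back line for the firm causal claim. Negative tail counts would not prove that every parasite was eliminated, and the experiment would not show that inhibiting the enzyme cures an established infection or that the mutant could never adapt.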